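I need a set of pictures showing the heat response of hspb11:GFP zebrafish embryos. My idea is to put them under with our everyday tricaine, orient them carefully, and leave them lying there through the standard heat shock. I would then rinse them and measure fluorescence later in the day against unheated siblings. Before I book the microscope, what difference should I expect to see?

Thinking it through, I should expect none. An hour at 37 °C at 48 hours post-fertilization clearly induces this reporter, but with routine tricaine, 643 μM, present for that hour, there is no detectable rise. My rinse would come too late, and I would end up blaming the incubator or the line.

The likely explanation is that mild heat makes the muscles work harder and the reporter responds to that work. I don't need to settle that, because leaving the drug out works either way.

So I will divide the embryos between two dishes of plain medium. One gets the hour at 37 °C, and the other stays at rearing temperature. Both then spend 4–5 hours in the normal incubator. Only then do I add tricaine, equally to both, orient the embryos and photograph them with fixed settings.

What if I find that I really need them still during heating? Then I first need four groups of 20–30: heated and unheated, each with and without 643 μM buffered tricaine. I wash all four after the hour, image them identically 4–5 hours later, and compare each heated group with its own unheated partner. A rise only in the drug-free pair means masking. Matching rises mean tricaine is acceptable in my setup. No rise in either sends me back to the heating or the imaging.

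If I wanted the mechanism, I could add a heated and unheated pair paralyzed another way, such as with alpha-bungarotoxin. Losing induction there would support a need for muscle activity, while keeping it would point to something else tricaine does, perhaps to calcium signaling or metabolism.

For these pictures, though, orientation only matters at the microscope. I'll heat the embryos awake and book the afternoon slot.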